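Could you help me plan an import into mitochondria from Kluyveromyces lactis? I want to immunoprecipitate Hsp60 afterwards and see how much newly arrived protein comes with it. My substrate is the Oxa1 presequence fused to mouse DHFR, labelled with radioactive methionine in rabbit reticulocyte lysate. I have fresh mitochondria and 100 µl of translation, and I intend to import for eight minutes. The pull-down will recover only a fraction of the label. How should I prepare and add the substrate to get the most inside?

Use the translation just as it is. You may be advised to precipitate it with ammonium sulfate and dissolve it in 8 M urea to spare the mitochondria the work of unfolding DHFR. With a strong presequence such as Oxa1, that can reduce import. This presequence binds TOMM34, a lysate co-chaperone that limits aggregation and aids delivery, partly through Tom70. The treatment probably strips such helpers away.

1. Hold the lysate undiluted until use. Heavily diluted Oxa1-DHFR can aggregate within minutes when warm.
2. Prewarm about 50 µg of mitochondria per tube for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH. Do not shave their receptors with protease.
3. Pipette in the lysate last, initially at 1% by volume, and mix at once.
4. After eight minutes, add nine volumes of ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Treat with 100 µg/ml proteinase K for 30 minutes on ice. Inhibit it with PMSF, reisolate the mitochondria and run a gel alongside a known fraction of the input.
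6. Process a control without membrane potential too, since folded DHFR can withstand digestion without entering.
7. Calculate efficiency as (protected mature signal / total input signal) × (precursor methionines / mature methionines).
8. Vary the amounts of lysate and mitochondria until the protected signal levels off, and use those amounts for your pull-down.

This advice rests on a few fusions and baker's yeast mitochondria, so confirm it in your species. Denature one portion of the translation and import it beside an equal, untreated portion. Go by absolute protected signal, because efficiency alone hides material lost during precipitation.

If uptake is poor, spin diluted precursor without mitochondria at 30,000g for 15 minutes and look for pelleted aggregates. Should you have to predilute, include purified TOMM34 at 3 mg/ml. Serum albumin is not a substitute.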